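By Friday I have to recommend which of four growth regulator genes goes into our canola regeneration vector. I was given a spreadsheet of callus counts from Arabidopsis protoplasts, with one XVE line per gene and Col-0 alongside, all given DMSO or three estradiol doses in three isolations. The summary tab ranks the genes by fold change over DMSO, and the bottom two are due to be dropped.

That ranking could discard our best gene. If a line leaks enough to boost callus without estradiol, its denominator is inflated, and its fold change may fall to one or below. I'll rebuild the table as each line versus Col-0 under the same treatment, DMSO included, using calli per protoplast plated, blocking by isolation and correcting for multiple tests. Any line that already beats Col-0 in DMSO stays on the shortlist. Before we commit to cloning, I'll request RT-qPCR on its uninduced cells and an independent line to check for insertion effects.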